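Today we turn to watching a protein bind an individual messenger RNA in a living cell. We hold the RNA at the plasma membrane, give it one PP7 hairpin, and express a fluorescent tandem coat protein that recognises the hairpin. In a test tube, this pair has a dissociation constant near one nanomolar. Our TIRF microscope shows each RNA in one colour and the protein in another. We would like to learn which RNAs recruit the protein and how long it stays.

You might predict minutes of binding and photograph the cell every fifteen seconds to spare the dye. Yet inside a cell, a stay can average just three or four seconds, and the hairpin is occupied again and again. Two successive bright frames probably show two different molecules.

So we make two movies. For timing, we label sparsely, with about 1 nM Halo ligand, and take 100 ms exposures spaced at a tenth of the mean stay or less. We fit the bright periods, bridging as few gaps as possible and allowing for missed or truncated events. If changing laser power barely affects them, a weaker hairpin shortens them and the RNA remains visible, we are watching dissociation.

For recruitment, we use about 100 nM ligand and image every two seconds for five minutes. One visit of at least eight seconds makes an RNA positive. Keep that cutoff out of your timing analysis, because only exp(−8/3.6), about 11%, of visits survive it.

Why exchange is so fast remains unknown, so time each new construct and cell type yourself.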